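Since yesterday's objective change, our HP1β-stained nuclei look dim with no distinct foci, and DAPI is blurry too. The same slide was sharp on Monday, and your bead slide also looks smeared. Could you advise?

The new objective or its setup is almost certainly responsible, since the beads are smeared too. Your staining is probably fine. Check these in order, reimaging the beads after each:

- The immersion medium may be wrong, mixed or bubbly. Check the barrel, clean the lens and coverslip with lens tissue and approved cleaner, and apply the correct medium. A dry lens may have picked up oil.
- Any correction collar may be misadjusted. Start at 0.17 mm for #1.5 coverslips, and open the iris if there is one.
- The objective may not be fully seated, or a DIC prism may be in the light path.

If blur persists, refit Monday's objective. Sharp beads mean the new lens needs inspecting, while smeared beads mean the light path needs servicing.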